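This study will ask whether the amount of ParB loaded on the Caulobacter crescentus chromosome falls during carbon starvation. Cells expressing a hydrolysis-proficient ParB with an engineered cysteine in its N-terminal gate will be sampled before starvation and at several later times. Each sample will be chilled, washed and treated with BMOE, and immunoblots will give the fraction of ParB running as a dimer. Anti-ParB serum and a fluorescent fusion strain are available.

Dimer fractions will be interpreted as loading only after validation. In chilled Bacillus subtilis, normal ParB gives barely detectable gate dimers despite clear enrichment at parS, and hydrolysis mutants give strong dimers even without the strong sites. Whether Caulobacter behaves this way is not established, so the analysis will proceed in order.

1. We will cross-link our allele in cells with and without strong parS sites. If a viable strain lacking them cannot be obtained, the gel will remain unvalidated as a loading measure.
2. A separate strain with a C-terminal cysteine, corresponding to B. subtilis E279C, will test the chemistry. If it fails, we will fix the chemistry first.
3. We will run ChIP-qPCR at parS, flanking DNA and a distant locus, and image foci. Both report local enrichment. Before comparing totals, we will check peak widths by ChIP-seq.

Dimers will count as loading only if they clearly depend on parS and track ChIP through starvation. If both strains give faint or similarly strong bands despite a working control, our conclusion will rest on ChIP and imaging.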